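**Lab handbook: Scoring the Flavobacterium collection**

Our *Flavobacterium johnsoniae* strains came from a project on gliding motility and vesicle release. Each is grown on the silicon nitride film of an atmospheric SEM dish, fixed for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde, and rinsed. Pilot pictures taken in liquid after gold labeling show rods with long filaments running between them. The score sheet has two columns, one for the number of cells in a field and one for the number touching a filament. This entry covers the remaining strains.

1. Label for 20 minutes with 6 µM positively charged 1.4 nm Nanogold. This supplies the contrast for both structures being scored.
2. Wash in distilled water, gold-enhance for 10 minutes, and wash again. Enhancement enlarges the bound particles so that outlines become visible.
3. End the staining here. An additional osmium, thiocarbohydrazide, osmium, uranium and lead treatment is needed when vesicles are to be tallied, since they apparently carry too little gold to stand out. Our sheet records only cells and filaments, and gold alone displays both.
4. Cover the sample with about 10 mg/mL glucose, which scavenges radicals generated by the beam, and image at 30 kV.
5. Choose fields by a fixed pattern and hold the magnification constant, so that striking tangles are not favored. The view extends roughly 2–3 µm from the film, so the scores describe that layer.
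6. Divide the number of cells touching a filament by the total for each dish. Report cell density too, because crowding makes chance contacts more likely.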